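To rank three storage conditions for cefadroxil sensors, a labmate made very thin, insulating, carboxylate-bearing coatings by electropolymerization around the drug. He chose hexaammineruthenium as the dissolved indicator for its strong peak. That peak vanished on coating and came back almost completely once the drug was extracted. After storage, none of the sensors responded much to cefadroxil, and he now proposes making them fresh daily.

These sensors may never have responded, even when fresh. Extraction left hexaammineruthenium almost unhindered, so rebinding could scarcely lower its current. Repeat with ferricyanide, whose suppression by an anionic film is useful here. Confirm that the extracted peak, I₀, rises but stays well below the bare peak. Incubate with cefadroxil, read I and calculate S = (I₀ − I)/I₀. Support for this probe choice is limited, so first check that fresh imprinted films outperform non-imprinted ones. Then rank storage conditions by how much of that margin survives.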